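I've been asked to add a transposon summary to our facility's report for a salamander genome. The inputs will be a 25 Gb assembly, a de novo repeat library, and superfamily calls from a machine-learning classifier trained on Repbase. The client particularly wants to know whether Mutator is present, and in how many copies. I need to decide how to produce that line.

Where does the word "Mutator" actually come from in this chain? The hits get it from a consensus, the consensus from the classifier, and the classifier from its training records. A tool taught from existing labels can learn their mistakes, and its confidence then measures only agreement with its teacher.

Repbase's zebrafish Mutator entries are unsupported by transposase sequence. A salamander repeat resembling them might receive the same name, and in a genome this large one such family could add a great many false copies. I don't know how this classifier behaves, so I have grounds for a check and no error rate.

The rule I'll follow is that a superfamily call may be wrong and earns a count only with catalytic domain evidence. I'll take every consensus called Mutator, make six-frame translations, and compare them with independently trusted Mutator, hAT and P transposases. Then I'll profile-align the candidates to see whether both aspartates, the glutamate and the conserved blocks fall into place. Alignable but ambiguous ones go into a maximum-likelihood tree. Some known divergent Mutator elements, held out of my references, should pass if the test is sensitive enough. The client will get validated insertions and unconfirmed hits as separate figures, and if no family holds up, the line will read "none confirmed".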